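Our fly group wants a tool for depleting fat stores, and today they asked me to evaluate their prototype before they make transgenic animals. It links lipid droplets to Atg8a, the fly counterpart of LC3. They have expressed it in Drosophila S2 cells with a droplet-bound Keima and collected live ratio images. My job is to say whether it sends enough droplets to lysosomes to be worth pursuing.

What would a very effective prototype look like? It might pack lysosomes with fat, blunt their acidification and show few Keima-positive droplets. I could reject it for working well, even with a flawless pH 4.5 control. That possibility rests mostly on artificial tethers in other cell lines, so I must test it in S2 cells.

My priority is to learn how often Keima recognizes a droplet that is demonstrably inside. I will identify those by three-dimensional Lamp1 enclosure of a lipid stain, both with the prototype and with an expression-matched version that cannot bind Atg8a.

One cutoff serves both: the 99th percentile of neutralized droplet ratios. Each construct gets its own pass rates for enclosed droplets (s), free droplets (b) and all droplets (p). Then (p − b)/(s − b) estimates the fraction inside. High s in both permits plain thresholding, while s near b leaves me with enclosure counts.

I also need surface Lamp1 on unpermeabilized cells and triglyceride in cells and serum-free medium at six hours. If lysosomes are discharging fat, my snapshots will undersell delivery.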